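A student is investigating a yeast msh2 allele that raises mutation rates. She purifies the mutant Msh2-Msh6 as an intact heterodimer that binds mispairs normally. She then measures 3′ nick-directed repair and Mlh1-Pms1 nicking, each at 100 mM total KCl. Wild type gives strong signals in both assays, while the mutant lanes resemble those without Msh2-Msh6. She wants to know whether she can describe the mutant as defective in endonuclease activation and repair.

Question 1. Could the buffer be hiding this mutant's defect?

Answer. No. That concern arises when a mutant looks proficient. An ordinary 100 mM KCl can let an impaired protein support normal, endonuclease-dependent repair, with the weakness emerging only at a higher concentration such as 140 mM. An apparent pass therefore calls for comparison with wild type at more than one concentration. Here, however, the mutant already fails at 100 mM. Both assays were run at the same total salt, and both agree with the genetics. Nothing has been concealed, so she can proceed with her single buffer.

Question 2. How should she complete the measurement?

Answer. She should follow the routine side-by-side comparison. She keeps storage-buffer contributions equal and checks that wild-type repair largely disappears without Mlh1-Pms1, using about 0.2 nM Exo1 with 5 nM DNA as a starting point. She first incubates the substrate with Msh2-Msh6, Mlh1-Pms1, RFC and PCNA for ten minutes at 30 °C, supplying ATP, 4–5 mM magnesium and 0.5 mm manganese, and then adds the remaining repair proteins. For nicking, she withholds Exo1, RPA and polymerase, separates the products under denaturing conditions, and probes the nicked strand. She collects at least three independent experiments. In each, she subtracts the signal without Msh2-Msh6 from the mutant and wild-type signals, then divides the first difference by the second. Values near zero indicate little or no activity.

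Question 3. What conclusion is justified if the repeats agree?

Answer. She can report that the mutant is defective in activating Mlh1-Pms1 and in supporting 3′ nick-directed repair at 100 mM KCl. The active wild type shows that the shared reagents work, and normal mispair binding argues against a generally ruined preparation. The result is consistent with the elevated mutation rate. It does not identify which step between mispair binding and incision fails, but her stated conclusion needs no higher-salt series.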